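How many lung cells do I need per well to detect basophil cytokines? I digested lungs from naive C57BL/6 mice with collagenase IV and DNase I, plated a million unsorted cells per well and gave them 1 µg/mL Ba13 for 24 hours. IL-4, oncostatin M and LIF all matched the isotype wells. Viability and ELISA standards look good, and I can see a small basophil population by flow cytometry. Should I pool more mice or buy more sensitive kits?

Try a different antibody before doing either. Ba13 targets CD200R3, and although lung basophils express the gene, your dose can produce no measurable secretion in a digest. The reason is unknown. Targeting FcεRIα with MAR-1 can bring out all three cytokines at your present cell density, with no enrichment or priming.

Split your next digest among medium alone, matched isotypes, Ba13 at 1 µg/mL and MAR-1 at 1 µg/mL. Keep a million cells per well in 200 µL DMEM with serum, and take the supernatants after 3 hours. A full day gives more spontaneous release, and LIF will no longer be elevated even with an effective stimulus.

Read IL-4 first. If it exceeds isotype with MAR-1 only, your cells and IL-4 kit are adequate and Ba13 is the likely problem. Do keep that direct comparison, because the evidence is limited and not every lab sees the same pattern.

MAR-1 also binds some Fcγ receptors, so proving that the cytokines come from basophils will take depletion or purification.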